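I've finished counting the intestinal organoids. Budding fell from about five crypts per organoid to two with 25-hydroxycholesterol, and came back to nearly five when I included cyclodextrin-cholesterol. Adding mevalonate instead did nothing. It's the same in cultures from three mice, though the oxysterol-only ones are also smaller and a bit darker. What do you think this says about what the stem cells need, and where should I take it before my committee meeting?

Budding may need cholesterol itself, but your rescue doesn't yet show that. In some cells, soluble cholesterol restores the synthesis genes that 25-HC represses, so you may have cancelled the block instead of bypassing it. The mevalonate result doesn't exclude a need for intermediates, because 25-HC suppresses SREBP2 and therefore enzymes downstream of mevalonate too. You can't yet pin this on stem cells either, since smaller, darker organoids could also reflect death or generally slower proliferation.

Before committee, I would first measure Hmgcs1, Sqle and Ldlr with vehicle, 25-HC, cholesterol and both. If they stay low during rescue, cholesterol probably bypasses the block. If they recover, say only that it counteracts 25-HC. Cyclodextrin can also trap 25-HC. Compare matched empty cyclodextrin with cholesterol supplied without it, such as LDL at about 50 µg/mL, and include cholesterol alone, which may increase budding by itself.

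Then look at 24 to 48 hours, before the organoids darken, using a one-hour EdU pulse and staining for OLFM4, lysozyme and cleaved caspase-3. Early OLFM4 loss with Paneth cells preserved and little death would support a stem cell effect. Collect the RNA in parallel, adding Lgr5 for stem cells and Abca1 for increased efflux.

If time allows, wash out the treatments, replate equal numbers of live cells and count new organoids, which is your best functional test of stemness. Showing that your mevalonate rescues a statin would also validate that negative result.

For the meeting, plot buds and organoid area by mouse. A reproducible rescue across three animals is already a solid result to present.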